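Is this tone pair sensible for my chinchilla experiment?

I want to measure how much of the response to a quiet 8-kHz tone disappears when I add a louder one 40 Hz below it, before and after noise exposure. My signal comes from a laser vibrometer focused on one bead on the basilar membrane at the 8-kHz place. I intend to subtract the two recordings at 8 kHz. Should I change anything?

Vibrometer data arise from light reflected by the bead, so they describe the motion of one small patch of membrane. At the probe frequency, that patch has one amplitude and one phase. A louder neighboring tone reduces the amplification supplied by outer hair cells, and the patch's response to the probe shrinks.

Close spacing becomes a problem when you record the microphonic at the round window. That electrode adds currents from a long stretch of cochlea, and those from the probe's peak largely cancel because their phases differ. Suppressing them changes the total only slightly, which is why octave spacing is preferable there.

Your single bead involves no such sum, so go ahead with 8 and 7.96 kHz. Take the complex velocity at 8 kHz with the probe alone and subtract the value with both tones. Use a window holding whole cycles of each, such as 100 ms, and repeat recordings to estimate noise. Keep the bead and sound levels the same after exposure, and read the difference as the suppressible motion at that spot.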